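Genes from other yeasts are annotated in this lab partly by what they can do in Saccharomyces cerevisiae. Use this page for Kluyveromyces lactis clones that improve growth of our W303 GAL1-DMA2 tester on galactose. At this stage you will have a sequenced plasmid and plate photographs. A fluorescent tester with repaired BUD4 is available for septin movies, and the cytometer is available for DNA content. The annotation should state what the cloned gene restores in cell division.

1. Put the clone and empty vector into control and GAL1-DMA2 hosts, each with repaired and native truncated BUD4. These eight strains are essential because repair can prevent a suppressor from restoring division while leaving earlier steps rescued. Evidence comes from weakened mitotic exit signaling, so check each foreign gene individually.

2. Match the septin and myosin tags, and avoid BUD4 deletions, which allow septin clearance without any suppressor.

3. Spot all eight with and without galactose, since full-length Bud4 can harm some strains before induction.

4. Measure DNA in all eight, inducing 30 minutes before G1 release and continuing into the second cycle. Colonies cannot establish timely division, whereas a returning 1C peak can. Rising 4C means replication without separation.

5. Image the repaired strains and both truncated GAL1-DMA2 strains every two minutes. Score constriction apart from septin splitting, clearance or persistence, because rescue often skips splitting.

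6. Confirm the defect in both empty-vector testers, then annotate clearance, constriction, division and growth per allele. Pairing one host's movies with another's histograms can overstate rescue.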